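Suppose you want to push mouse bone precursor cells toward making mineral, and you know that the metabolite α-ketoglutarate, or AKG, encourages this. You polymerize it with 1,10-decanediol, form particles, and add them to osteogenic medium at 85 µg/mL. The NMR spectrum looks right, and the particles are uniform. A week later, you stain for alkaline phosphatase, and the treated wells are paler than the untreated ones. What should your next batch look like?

Change the diol first. You probably picked decanediol because a hydrophobic polymer hydrolyzes slowly. But these cells swallow the particles, and each AKG arrives with a diol molecule that they must tolerate. That partner can reverse the outcome. With decanediol, expect suppressed differentiation and more inflammatory cytokine expression in stimulated macrophages. With 1,8-octanediol, expect enhanced differentiation and little change in those cytokines.

You might object that 85 divided by the repeat-unit mass, 284, is only 0.3 mM diol, while free decanediol slows growth from around 1 mM. However, that figure describes the medium, and uptake may concentrate exposure inside the cell.

So melt equal masses of AKG and octanediol, and stir without catalyst for 36 hours at 120 °C under vacuum. For more activity, include 6 kDa polyethylene glycol at the same mass as AKG, and sonicate your emulsion to shrink the particles. Then demand more alkaline phosphatase and mineral than you get with no treatment, free diol or size-matched PLGA. Test macrophages too, with and without lipopolysaccharide, because this ranking rests on limited culture work.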